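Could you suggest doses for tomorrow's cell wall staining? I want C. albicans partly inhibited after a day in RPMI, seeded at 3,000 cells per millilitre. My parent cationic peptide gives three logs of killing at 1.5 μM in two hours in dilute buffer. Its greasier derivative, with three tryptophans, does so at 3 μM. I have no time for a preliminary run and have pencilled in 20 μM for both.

Keep 20 μM for the parent, but cut the derivative to 0.75 to 1.5 μM. The parent is probably salt-sensitive, which suggests 8 to 15 times its buffer value. The derivative probably tolerates salt, and with so few cells exposed all day, even 3 μM could halt growth. That is why it gets one quarter to one half of its buffer value. Composition is only a clue and these factors are tentative, so include a dilution plate. Stain only cultures that grew well, lagged behind controls and mostly retained intact membranes.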